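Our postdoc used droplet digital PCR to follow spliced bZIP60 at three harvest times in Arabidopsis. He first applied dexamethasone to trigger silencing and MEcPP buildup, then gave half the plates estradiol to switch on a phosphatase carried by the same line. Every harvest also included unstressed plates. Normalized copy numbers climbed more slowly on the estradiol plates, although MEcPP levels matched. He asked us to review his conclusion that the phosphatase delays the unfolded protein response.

Repeat the time course with the parental silencing line alongside, giving each line dexamethasone plus estradiol and dexamethasone plus estradiol's vehicle. If plates are limiting and induction by dexamethasone is already established, sacrifice the unstressed plates to make room.

In his design, every plant induced to make the phosphatase was also exposed to estradiol. That compound can weaken MEcPP-driven unfolded protein response markers even without an estradiol-responsive XVE construct, and without altering silencing or MEcPP. Neither precise droplet counts nor extra harvests can separate two causes that always occur together.

Match doses and timing, and add estradiol only after germination. For each biological replicate, take log2(spliced bZIP60 copies/reference copies). At each harvest, subtract the vehicle mean from the estradiol mean within each line, then subtract the parent's difference from the phosphatase line's difference. Test this genotype × estradiol interaction by two-way ANOVA and give its confidence interval, allowing for the three comparisons.

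The suppression is thinly documented and its dose dependence is unknown, so his own parental samples must establish its size.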